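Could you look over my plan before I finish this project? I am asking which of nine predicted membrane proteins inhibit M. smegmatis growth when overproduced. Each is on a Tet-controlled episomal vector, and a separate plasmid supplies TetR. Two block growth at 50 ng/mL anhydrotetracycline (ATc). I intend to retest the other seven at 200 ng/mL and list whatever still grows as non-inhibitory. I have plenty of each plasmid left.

Spend that DNA on transforming a strain without TetR. Repression can persist at high ATc, even with reduced repressor, so your retest could leave a real inhibitor too scarce to act.

Electroporate equal amounts of all nine plasmids into one batch of repressor-free cells, alongside empty vector, a known inhibitor and a no-DNA control. Put the same preparations into your TetR strain without ATc, where normal yields will rule out bad DNA.

Plate dilutions on selective agar, then divide each construct's colonies per microgram by the empty vector's in the same host. Inhibitors should land around 0.001 or lower, whereas a tenfold drop means little. Use 0.01 as a provisional boundary. It rests on limited evidence, so repeat independently and adjust it to your scatter.

List a gene as inhibitory if either assay is reproducibly positive. Reserve "non-inhibitory at the expression achieved" for genes that transform and grow normally without TetR and also tolerate induction. Sequence their promoters and inserts from the repressor-free colonies to exclude inactivating mutations.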